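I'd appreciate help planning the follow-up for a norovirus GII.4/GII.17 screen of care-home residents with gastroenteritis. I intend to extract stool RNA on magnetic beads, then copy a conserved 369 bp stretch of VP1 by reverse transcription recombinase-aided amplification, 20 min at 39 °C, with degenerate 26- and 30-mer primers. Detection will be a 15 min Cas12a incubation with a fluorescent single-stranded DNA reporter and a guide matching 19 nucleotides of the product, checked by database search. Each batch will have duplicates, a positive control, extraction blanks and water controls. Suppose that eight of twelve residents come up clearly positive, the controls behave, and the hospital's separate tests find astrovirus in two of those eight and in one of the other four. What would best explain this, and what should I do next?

Let's follow an astrovirus RNA through the tube. It is released, captured on beads and warmed with our primers. At 39 °C some mispriming is possible, but to give a signal it must be amplified and then present a near match to the guide beside a suitable Cas12a recognition motif. An unrelated gut virus is very unlikely to manage both. The numbers agree: astrovirus occurs in 25% of both positives and negatives, six positives lack it, and one carrier stays negative.

A norovirus RNA has those sites, but it may be scarce in a late sample or meet stool inhibitors, so our four negatives are less secure than our positives. Stray amplicon could also enter a tube, though eight clear positives with clean blanks make that unlikely.

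The best explanation is a norovirus outbreak, with astrovirus also circulating and two coinfections. We should notify infection control and public health now, isolate or cohort all symptomatic residents, use soap-and-water handwashing and chlorine cleaning, and exclude ill staff until 48 hours after symptoms end. Meanwhile, we send stools for norovirus RT-qPCR, including the four negatives, and sequence a few positives to establish the genotype. The assay needs no redesign on this evidence.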